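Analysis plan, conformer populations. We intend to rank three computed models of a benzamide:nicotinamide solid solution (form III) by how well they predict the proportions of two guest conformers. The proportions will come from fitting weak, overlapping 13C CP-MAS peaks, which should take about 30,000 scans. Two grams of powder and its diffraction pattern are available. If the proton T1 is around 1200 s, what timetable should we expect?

Untreated powder would need about eighteen months. Dry milling with 1.6 mol% anhydrous CuCl2 (30 Hz, 30 minutes) can shorten T1 about a thousandfold without detectably changing this form, allowing overnight acquisition. Evidence is thin, and milling alone may contribute much of the gain.

We will mill spare portions with and without copper, comparing T1, linewidths and diffraction against untreated powder. Because diffraction can miss population shifts, we will confirm populations independently before ranking models. We will book an overnight run, recycling at 1.3 times T1, only if a portion relaxes quickly with structure and resolution intact, preferring the copper-free one.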